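The job of an anisotropy assay is to report how much target protein an extract contains, using a fluorescent probe that rotates more slowly once bound. Nucleic acids also lift the signal, probably by increasing viscosity, so an extract rich in them appears rich in target.

A picture memory test is supposed to detect sensitivity to small changes. Yet people reject a changed image both when they notice the change and when they fail to retrieve the original. In either field, an unequal second contribution can decide a comparison.

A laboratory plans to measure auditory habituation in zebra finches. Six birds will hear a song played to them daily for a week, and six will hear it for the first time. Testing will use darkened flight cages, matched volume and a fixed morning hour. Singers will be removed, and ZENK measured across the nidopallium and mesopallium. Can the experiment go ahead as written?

Familiarity could change the subjects' conduct along with their perception, and a signal that reflects both cannot say which changed. Movement adds to ZENK as nucleic acids add to anisotropy, or forgetting to rejections. If novel song provokes more hopping, expression around the song nuclei will be higher in that group, and movement areas will appear to show auditory habituation.

Unlike nucleic acid, this contribution cannot be digested out of the sample, so the plan first needs a rule for admitting birds. Playback can cause half or more to hop, darkness notwithstanding. Estimate from infrared pilots the fraction p that remain awake, silent and still under each treatment, and test about 6/p per group. Count movements blind during testing and the hour beforehand. Establish a single limit from resting controls before looking at sections, report how many birds each group loses, and judge habituation from the still birds.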